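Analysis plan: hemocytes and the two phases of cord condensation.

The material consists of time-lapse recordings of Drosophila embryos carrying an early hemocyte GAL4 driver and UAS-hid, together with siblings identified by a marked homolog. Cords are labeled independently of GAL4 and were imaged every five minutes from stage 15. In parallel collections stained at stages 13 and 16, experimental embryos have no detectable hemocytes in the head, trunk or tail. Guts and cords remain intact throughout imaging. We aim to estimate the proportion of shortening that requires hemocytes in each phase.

Compare the experimental embryos directly with their siblings, using ordinary fractional shortening. For each embryo, calculate S = (initial length − final length)/initial length over the whole recording. Repeat this for the rapid phase, roughly the first three hours, and for the slower nine hours that follow. For each interval, report 1 − mean S(experimental)/mean S(sibling), with a confidence interval obtained by resampling embryos.

This calculation would overstate dependence if hemocytes were missing from the cord but alive in the head, as happens with dominant-negative Rac. Such cells go on laying down collagen IV anteriorly, and the embryos develop herniated guts, distorted cords and a stronger block than hemocyte loss produces. Here the stains cover the entire embryo and show that the cells were gone before condensation began and remained absent. There is no anterior population to create that excess, so no adjustment or further genotype is required.

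The estimate will be described as dependence on hemocytes as a whole, since corpse clearance is lost along with their collagen supply.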